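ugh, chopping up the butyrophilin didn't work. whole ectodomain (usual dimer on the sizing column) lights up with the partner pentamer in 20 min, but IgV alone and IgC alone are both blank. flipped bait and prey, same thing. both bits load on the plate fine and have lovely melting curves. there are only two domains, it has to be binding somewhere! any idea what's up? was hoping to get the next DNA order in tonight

Try both domains by surface plasmon resonance (SPR) before ordering. Butyrophilins generally pair through IgC, so lone IgV can fold beautifully yet lose its paired geometry, which pentamerising won't reliably restore. It may still bind on a chip, perhaps through crowding or because there are no washes.

Capture biotinylated IgV, IgC and whole ectodomain at equal molar loading, with a tag-only reference. Inject freshly gel-filtered monomeric partner at 0.1 to 10 times the intact Kd, retrying blanks at higher density. Saturable binding with near-intact affinity locates the main site, though pairing may still matter. Meanwhile, run both domains down the sizing column. I'd expect IgV to be monomeric.

If both stay blank, or SPR is weeks away, order both swaps with a related, dimeric butyrophilin that doesn't bind. Add its whole ectodomain as a control, plus your IgV on an Fc or leucine zipper with a short flexible linker.

If one swap binds, that domain carries the specificity, and rescue by forced pairing points to dimer dependence. If both dimerise but neither binds, suspect the IgV/IgC junction and mutate surface patches in the whole ectodomain.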